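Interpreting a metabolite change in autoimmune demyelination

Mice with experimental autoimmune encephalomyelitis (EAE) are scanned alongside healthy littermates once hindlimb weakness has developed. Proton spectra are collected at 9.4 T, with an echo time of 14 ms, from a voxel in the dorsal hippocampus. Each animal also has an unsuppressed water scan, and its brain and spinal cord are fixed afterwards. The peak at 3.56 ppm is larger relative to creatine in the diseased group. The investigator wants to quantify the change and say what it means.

The assignment of this peak depends on anatomy. Myo-inositol and glycine overlap here, and in mouse lumbar spinal grey matter, where glycine is an abundant neurotransmitter, glycine appears to supply most of the signal. A rise at that site cannot simply be read as myo-inositol.

These spectra, however, come from the hippocampus. Forebrain contains little glycine, so the conventional myo-inositol assignment applies, even though the disease also affects the cord. The analysis follows the ordinary course.

1. Correct frequency and phase drift, and inspect each spectrum. Exclude those with broad lines, lipid contamination or poor water suppression, using the same criteria for both groups.
2. Fit with the standard brain basis set, matched to the sequence, field and echo time. Let the range reach 4.2 ppm so that myo-inositol's 4.06 ppm resonance contributes.
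3. Examine the residuals and the Cramér-Rao bounds, which express the uncertainty of the fit. Accept bounds up to about 15%, and record how many animals qualify in each group.
4. Compare creatine with the unsuppressed water signal. If creatine has fallen, every ratio based on it will be inflated.
5. Provided creatine is stable, compare myo-inositol/creatine between groups, with one value per mouse. Report the difference and its confidence interval. A real increase will raise the metabolite's other resonances along with the main peak.

An increase that passes these routine checks should be reported as raised hippocampal myo-inositol, consistent with gliosis. No additional echo times or phantom experiments are needed to defend the assignment. Because myo-inositol is an indirect marker in any tissue, a firm statement about the cells themselves should rest on astrocyte and microglial staining of the fixed brains.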